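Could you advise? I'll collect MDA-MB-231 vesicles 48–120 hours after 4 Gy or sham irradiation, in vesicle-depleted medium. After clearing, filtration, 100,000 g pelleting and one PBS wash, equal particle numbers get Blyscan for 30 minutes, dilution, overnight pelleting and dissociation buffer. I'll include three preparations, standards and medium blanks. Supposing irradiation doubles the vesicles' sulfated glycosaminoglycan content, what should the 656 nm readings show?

Blyscan uses dimethylmethylene blue, a cationic dye that forms an insoluble complex with sulfated glycosaminoglycans. Pelleting separates bound dye from free dye, and the dissociation buffer releases it again, so absorbance at 656 nm rises with the amount of glycosaminoglycan in the pellet. With equal particle numbers, you are comparing the average content per particle.

I do wonder about dye carried down by the vesicles themselves, on membranes or nucleic acids, since medium blanks won't remove that. But the acidic reagent favours sulfate groups, and both samples contain the same number of washed particles, so that background should be broadly similar. It would pull the ratio somewhat below two, but would have to dominate the signal to hide a doubling.

So the irradiated vesicles should read higher, at up to roughly twice the sham value after blank subtraction, provided both fall within the linear range. For illustration, with a blank of 0.05, a sham reading of 0.25 would become about 0.45. Convert each preparation using standards taken through the same dilution and spin.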